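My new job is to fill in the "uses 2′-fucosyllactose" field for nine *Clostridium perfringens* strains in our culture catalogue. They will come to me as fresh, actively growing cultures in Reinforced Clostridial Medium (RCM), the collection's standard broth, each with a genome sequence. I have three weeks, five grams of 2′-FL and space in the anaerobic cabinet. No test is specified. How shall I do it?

Poor recovery from old stocks would be the obvious anxiety, but these will already be growing. The awkward part is that a catalogue entry sounds unconditional, while any test I run has conditions attached. A trait that appears in some surroundings and not others can get entered as absent, and readers will never know what was tried.

My default would be RCM minus glucose, with and without the sugar. That would tilt my entries towards "no", and people would order supposed non-users that are nothing of the kind. A good glucose curve wouldn't protect them, since it says nothing about handling a trisaccharide.

In this very species, the choice of base can conceal use. Strains with no growth advantage from 2′-FL in RCM can consume it in yeast-Casitone medium, though the cause hasn't been worked out.

I'll therefore use both bases, with 2′-FL at 10 g/L, and follow growth for two days. Each needs separate no-sugar, glucose and uninoculated controls, plus a known user. Every supernatant goes onto thin-layer chromatography against 2′-FL, lactose and fucose, and I'll check acetate and butyrate too. "Yes" will require substrate loss with extra growth or acid, and I'll enter the medium and extent beside it.

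Where the sugar is untouched in both, and the known user has consumed it, I'll enter "not detected" with the conditions. A GH95 fucosidase gene will send me to further media only after I've checked for predicted secretion and a fucosyllactose transporter, and found one or both.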